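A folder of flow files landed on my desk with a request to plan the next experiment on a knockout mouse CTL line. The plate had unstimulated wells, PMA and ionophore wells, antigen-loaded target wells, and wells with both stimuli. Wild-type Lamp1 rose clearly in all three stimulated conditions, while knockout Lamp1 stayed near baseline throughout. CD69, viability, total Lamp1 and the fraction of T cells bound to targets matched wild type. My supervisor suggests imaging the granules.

I would hesitate if the knockout responded normally to the drugs and lacked only the extra secretion that targets bring. That portion needs integrin-mediated contact even when TCR signalling is bypassed, so losing it can reflect poor adhesion.

Here the knockout also fails with the drugs alone, where wild-type cells respond clearly and there is no target to grip. Faulty target contact cannot account for that, and the normal conjugate fraction agrees. CD69 tells me the stimulation worked, and total Lamp1 tells me the marker is available. A secretory defect is the sensible reading, so I will go ahead with the imaging.

I'll stain granzyme B and the centrosome to see whether granules are present and reach the synapse. If they arrive, I'll use live TIRF microscopy to ask whether they dock and fuse. If they remain scattered, I'll follow up transport.

How much secretion the drugs produce by themselves differs from lab to lab, so I'll check the same wild-type control on the batch I prepare for the microscope.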